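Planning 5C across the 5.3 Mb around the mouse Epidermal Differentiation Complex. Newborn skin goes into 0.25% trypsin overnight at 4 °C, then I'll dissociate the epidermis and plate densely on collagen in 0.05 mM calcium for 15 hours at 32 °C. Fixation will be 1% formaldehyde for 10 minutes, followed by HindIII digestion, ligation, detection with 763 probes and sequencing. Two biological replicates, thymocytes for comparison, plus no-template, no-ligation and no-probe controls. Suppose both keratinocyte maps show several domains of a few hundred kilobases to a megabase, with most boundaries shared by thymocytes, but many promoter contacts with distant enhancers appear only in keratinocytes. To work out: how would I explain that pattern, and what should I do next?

The pattern points to a largely shared domain framework, within and across which keratinocytes form their own promoter–enhancer contacts. Next I should identify the contacts reproduced in both replicates and test whether the strongest ones regulate transcription.

Boundaries depend largely on CTCF and cohesin, whose binding is often similar between cell types. Enhancer contacts depend more on lineage factors, such as p63 in keratinocytes, and on active chromatin. Thymocytes, in which this locus is largely silent, can therefore keep the boundaries while lacking those contacts.

Could isolation and culture have created the pattern? They would have to build many specific, reproducible enhancer contacts that were absent in skin. Trypsin acts on surface and extracellular proteins in the cold, and 15 hours on collagen in low calcium maintains basal keratinocyte identity. Some contact strengths may shift, but wholesale rewiring is unlikely, so I can read these as maps of basal keratinocytes.

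I'll call contacts against the background expected for their genomic distance, after normalising for probe efficiency and confirming that the negative controls are clean. Then I'll overlay H3K27ac, H3K4me1, CTCF, cohesin and expression data, and confirm a few leading pairs by 3C-qPCR or DNA FISH. Finally, I'll delete or silence the best candidate enhancers and measure both contact frequency and target gene expression. A fall in expression of the contacted genes would support a regulatory role.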